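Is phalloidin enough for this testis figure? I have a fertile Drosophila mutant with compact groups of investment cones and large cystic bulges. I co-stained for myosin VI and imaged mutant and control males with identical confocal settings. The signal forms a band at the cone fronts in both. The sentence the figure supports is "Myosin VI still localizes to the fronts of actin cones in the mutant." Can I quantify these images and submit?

You can, because your sentence is about where a protein sits, and the co-stain shows that directly. Trouble starts when well-formed cones and fertility are taken as proof that spermatids were enclosed and cleared of cytoplasm. Either process can fail behind normal-looking cones, which is why that conclusion needs electron microscopy. Your localization result depends on neither. Measure intensity profiles along cones at comparable stages, sample several males of each genotype, summarize by male, and keep the sentence as you wrote it.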